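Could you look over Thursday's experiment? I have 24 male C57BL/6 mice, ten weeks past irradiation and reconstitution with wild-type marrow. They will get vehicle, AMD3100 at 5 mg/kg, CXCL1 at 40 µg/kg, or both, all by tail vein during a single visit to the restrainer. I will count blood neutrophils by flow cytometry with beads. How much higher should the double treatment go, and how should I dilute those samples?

Change the single visit before anything else. Those doses are tolerated separately, but delivered together they can kill mice quickly, and wild-type marrow is no protection. Inject AMD3100, return the mouse to its cage for 20 minutes, and then give CXCL1. Put the other groups through the same two visits, substituting vehicle as needed, and call the second injection time zero.

This warning rests on limited evidence and other labs' experience is mixed, so try the two-visit schedule on a few mice before Thursday. Agree on humane endpoints, stay with the animals after CXCL1, and stop to rethink dose, route and interval if any becomes distressed.

Take small bleeds before dosing and hourly for three hours. Report absolute counts alongside each count divided by its own baseline. Single agents should give around eightfold and the spaced pair around 10- to 14-fold, which is roughly additive. Start with twice the dilution for combination samples, and confirm that those mice stay well and exceed both single-agent groups.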